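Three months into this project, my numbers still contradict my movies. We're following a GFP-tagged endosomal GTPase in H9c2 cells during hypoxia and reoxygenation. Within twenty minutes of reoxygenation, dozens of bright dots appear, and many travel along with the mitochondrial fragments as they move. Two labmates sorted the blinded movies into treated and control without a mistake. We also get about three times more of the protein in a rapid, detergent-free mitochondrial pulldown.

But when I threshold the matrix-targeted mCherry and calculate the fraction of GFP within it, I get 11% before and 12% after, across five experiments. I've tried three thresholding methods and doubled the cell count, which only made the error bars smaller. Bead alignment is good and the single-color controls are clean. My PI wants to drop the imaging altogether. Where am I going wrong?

You're probably measuring overlap when your movies show contact. An endosome docked on the outer membrane lies mostly outside a matrix mask, so neither rethresholding nor adding cells will reveal it.

Using your existing movies, detect the dots with TrackMate and measure each one's distance to the nearest mitochondrial edge. Score those within about 300 nm, then those that stay there and move with the fragment for, say, 30 seconds. Compare with dots randomized within the same cytoplasm, because fragmentation changes chance encounters. For a quick preview, dilate your mask by 300 to 500 nm.

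Show your PI contacts per cell, above chance, across the five experiments before dropping anything. An outer membrane marker plus an endosomal cargo, imaged at super-resolution, can then distinguish docked endosomes from GTPase patches on mitochondria.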